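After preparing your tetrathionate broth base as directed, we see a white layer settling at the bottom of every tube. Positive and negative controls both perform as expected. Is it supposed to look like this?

Yes, that is how it should look. The white layer is calcium carbonate, a normal ingredient of tetrathionate broth base that is almost insoluble and settles even after boiling. It neutralises the acid produced as tetrathionate is reduced, keeping the pH suitable for Salmonella. With both controls performing as expected, your tubes are fine to use.

There is no need to filter it out or heat it further. A few habits will keep your batches consistent:

1. Keep the base stirred or swirl it frequently while dispensing, so that every tube gets a similar share of carbonate. Roughly equal layers across the rack are an easy check.
2. Heat only as the label directs and do not autoclave, since excess heat can affect selectivity.
3. Add the iodine-iodide solution to cooled base on the day of use, typically 20 mL per litre or 0.2 mL per 10 mL tube, though the label for your formulation takes priority. Do not reheat afterwards.
4. Mix when you inoculate. The layer will settle again during incubation, which is also normal.
5. Plate every tube after incubation, whatever its appearance, because suspended carbonate makes cloudiness an unreliable sign of growth.

To save time, you can prepare the base ahead and refrigerate it without iodine, then complete only the tubes you need that day.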